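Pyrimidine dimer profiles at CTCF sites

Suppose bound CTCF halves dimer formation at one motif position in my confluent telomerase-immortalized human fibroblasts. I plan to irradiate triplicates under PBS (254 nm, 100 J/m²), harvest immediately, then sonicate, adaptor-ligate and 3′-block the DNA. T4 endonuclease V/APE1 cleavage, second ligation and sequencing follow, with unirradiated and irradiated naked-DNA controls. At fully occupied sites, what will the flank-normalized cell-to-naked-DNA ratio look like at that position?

T4 endonuclease V cuts at cyclobutane dimers, and APE1 leaves a 3′ hydroxyl for the second adaptor, so read counts at a position track how often a dimer was present there. Dividing by irradiated naked DNA removes the intrinsic reactivity of the sequence, and normalizing to the flanks removes differences in effective dose and sequencing depth. What remains is the effect of the protein, relative to the surrounding chromatin.

Repair could in principle distort this, since bound CTCF can hinder excision while nearby DNA is cleared, which would raise the ratio and hide some protection. However, dimers form essentially instantly, whereas human fibroblasts take many hours to remove them, and 100 J/m² produces far more than the repair machinery can handle promptly. In the few minutes between irradiation and lysis, a rough estimate of the loss is a percent or less. Even if all of that came from the flanks, it would move 0.50 to about 0.505, which is negligible beside a twofold effect.

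Because the sites are fully occupied, there is also no unbound fraction to dilute the protection. Individual sites will have few reads, so the pattern will be clearest when you align motifs by orientation and pool them within each replicate.

**You should see a dip to about 0.5 at that position**, or roughly −1 on a log₂ scale, against flanks averaging 1.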